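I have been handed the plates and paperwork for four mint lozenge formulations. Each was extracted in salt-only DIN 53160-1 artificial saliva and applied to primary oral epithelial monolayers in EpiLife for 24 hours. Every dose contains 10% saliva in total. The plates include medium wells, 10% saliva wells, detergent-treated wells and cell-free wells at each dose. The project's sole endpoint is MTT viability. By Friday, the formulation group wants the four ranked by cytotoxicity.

The usual approach is to see that the vehicle leaves cells viable and then carry on, and its flaw is that viable cells can still be pouring out cytokines. Salt-only saliva at 5–20% can push IL-8 up with dose in this kind of monolayer, as far as about 15-fold, without moving MTT. Other recipes and cytokines behave differently, and 3D tissues generally lack a consistent IL-8 rise. For an inflammation question, I would need blank responses in hand before settling on a recipe, percentage and model.

But my only endpoint is viability. A vehicle has to be acceptable for the thing being measured, and this saliva is acceptable for MTT at this percentage. There is no cytokine result for it to distort. I can use the standard analysis, without an ELISA pilot or a move to tissues.

First, I will subtract the corresponding cell-free absorbance from each reading. Those wells will also show whether a lozenge ingredient colours the liquid or reduces the dye itself.

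Second, I will apply the routine plate checks. The saliva wells should read close to the medium wells, the detergent should remove most of the signal, and replicates should agree.

Third, I will calculate percent viability as 100 × corrected extract absorbance / corrected saliva-control absorbance, using controls from the same plate. Since all doses contain 10% saliva, that control serves the whole series.

Fourth, I will fit a concentration-response curve for each formulation and estimate the concentration that halves viability, with its confidence interval. If a curve never falls that far, I will report the value as above the highest dose tested.

Finally, I will rank the formulations, leaving ties where the data cannot separate them. Friday's report will describe the result as a ranking of 24-hour cytotoxicity.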